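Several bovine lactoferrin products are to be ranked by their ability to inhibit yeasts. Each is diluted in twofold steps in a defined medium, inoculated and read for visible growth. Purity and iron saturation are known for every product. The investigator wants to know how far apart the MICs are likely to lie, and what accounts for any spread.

Each well receives intact protein, fragments and bound iron. As rough bookkeeping, write log₂ MIC = baseline + source term + iron term. Predicting from purity and vacant sites omits the part of the source term due to fragments. Yet source can contribute three or four doublings, leaving intact protein up to about 16-fold weaker even when it carries less iron.

To anticipate that term, profile fragments by SDS-PAGE, including a 100 μg lane, and by MALDI-TOF. To isolate it, make the iron terms cancel. Deplete every product by dialysis against pH 3 citrate and then water, verify protein and saturation, and assay side by side to 1,024 μg/ml. The source effect is then MIC(depleted A) / MIC(depleted B).

To cancel source instead, compare untreated, depleted and iron-loaded portions of one product. Loading may abolish activity that withstood dialysis, but a comparison within one source cannot explain differences between sources.

Few products underpin the expected gap, and fragments are only its likely cause. Assaying size fractions tests their role directly.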